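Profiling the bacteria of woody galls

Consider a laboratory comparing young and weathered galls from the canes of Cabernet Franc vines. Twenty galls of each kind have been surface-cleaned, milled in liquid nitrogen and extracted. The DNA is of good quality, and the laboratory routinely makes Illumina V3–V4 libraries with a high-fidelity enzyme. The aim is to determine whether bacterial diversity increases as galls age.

Routine primers would yield predominantly chloroplast sequences. Choose a reverse primer whose 3′-terminal base matches bacteria but mismatches chloroplast, which can suppress these almost completely without blockers. Because proofreading enzymes generally remove such mismatches and restore amplification, always begin with a phosphorothioate linkage between the final two nucleotides, or with non-proofreading Taq.

Outcomes vary among laboratories, and one exception in galls remains unexplained. Verify suppression by sequencing several extracts with each primer design. Only afterwards adopt 30–90% bacterial reads as a working estimate, with the remainder largely mitochondrial.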